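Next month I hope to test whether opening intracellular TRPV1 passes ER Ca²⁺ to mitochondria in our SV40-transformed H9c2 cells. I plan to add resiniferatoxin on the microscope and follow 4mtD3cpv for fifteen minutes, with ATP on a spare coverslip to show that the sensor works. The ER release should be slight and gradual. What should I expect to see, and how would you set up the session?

Expect an ATP peak and quite possibly a flat resiniferatoxin trace. That would not rule out transfer, because in these cells the same leak can raise mito-R-GECO1 fluorescence. Higher affinity is the likely explanation, though this probe's pH sensitivity could contribute.

Put each probe on sister coverslips, transfecting 2 µg of plasmid per well of a six-well plate 48 hours ahead. Image every 5 seconds at room temperature in Ca²⁺-free buffer with 1 mM EGTA. Adding 10 µM resiniferatoxin during recording is workable, but establish your own dose from the nanomolar range upward. Give 100 µM ATP separately and finish with 1 µM ionomycin.

Normalize the red signal to baseline, and include both a time-matched vehicle for drift and a matrix pH control. Confirm release with an ER sensor. Keep 4mtD3cpv for resting levels and large transients.

If neither probe responds to the drug, check release and dose before reporting no detectable transfer. If only mito-R-GECO1 rises, conclude that Ca²⁺ entered once pH cannot explain the signal or uniporter blockade removes it.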